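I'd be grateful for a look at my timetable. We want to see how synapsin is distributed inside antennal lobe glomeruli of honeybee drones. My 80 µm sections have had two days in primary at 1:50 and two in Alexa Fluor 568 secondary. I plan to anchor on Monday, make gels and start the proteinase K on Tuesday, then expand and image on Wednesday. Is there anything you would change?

Move the imaging to the following week and stain a second time. Going straight into water risks dim glomeruli, because you lose fluorescence in the preparation and then dilute it enormously. Overnight proteolysis can still leave plenty for antibodies to recognize. On Wednesday, wash thoroughly in PBS and return the gels to 1:50 anti-synapsin. On Friday, wash and add 1:250 secondary for two more days, keeping both incubations at 4 °C. Then wash and expand. The size of the improvement is uncertain, so expand one gel directly and compare them at the same settings.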